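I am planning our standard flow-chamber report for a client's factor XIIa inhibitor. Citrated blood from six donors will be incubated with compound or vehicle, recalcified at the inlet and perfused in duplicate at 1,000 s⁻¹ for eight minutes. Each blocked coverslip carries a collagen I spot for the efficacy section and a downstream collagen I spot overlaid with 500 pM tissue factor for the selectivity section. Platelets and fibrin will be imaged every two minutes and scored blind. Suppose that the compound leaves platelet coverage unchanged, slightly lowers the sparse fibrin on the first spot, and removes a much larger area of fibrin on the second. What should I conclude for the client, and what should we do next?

The tempting reading is that the compound has weak efficacy and poor selectivity, because it removes most fibrin where tissue factor should make factor XIIa dispensable. But the first spot had little fibrin to lose, so comparing absolute areas says little about relative inhibition. Unchanged platelet coverage is unsurprising, since adhesion to collagen at this shear depends mainly on von Willebrand factor and platelet receptors. Paired vehicle runs, six donors and blind scoring make donor variation or scoring bias poor explanations.

What bothers me is the assumption that the second spot is independent of factor XII. It contains collagen too, and it sits downstream of a surface that may shed factor XIa and thrombin into the passing blood. Contact activation can also begin in the citrated sample and tubing. The 500 pM describes the coating solution, so I do not know how much active tissue factor remains on the surface. If that trigger is modest, contact-derived factor XIa could supply much of the amplification needed to form fibrin under flow. A perfectly selective inhibitor could then remove a large area there while barely changing the sparse fibrin upstream, although labs report mixed results on whether factor XIIa blockade has this effect when tissue factor is present.

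Off-target inhibition of factor VIIa, factor Xa or thrombin could give the same picture, though, and I cannot choose confidently between these readings. More donors would only reproduce the ambiguity. Moving the spot would test upstream carryover but leave the local collagen contribution in place.

I will tell the client that the compound reduces fibrin without changing platelet coverage, and that selectivity is unresolved. Next we will repeat the same layout with a saturating, specific factor XIIa-blocking antibody, alone and with the compound, alongside vehicle and compound alone. If the antibody reproduces the loss and the compound adds nothing while measurable fibrin remains, that supports on-target action. Further loss on top of the antibody would point to another target.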